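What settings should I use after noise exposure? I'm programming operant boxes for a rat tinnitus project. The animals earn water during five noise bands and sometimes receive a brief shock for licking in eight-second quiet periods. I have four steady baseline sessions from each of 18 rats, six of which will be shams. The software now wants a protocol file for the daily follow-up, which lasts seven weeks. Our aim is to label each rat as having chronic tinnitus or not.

Load your final training file, shocks included, for every rat.

People often disable the shock so that rats won't learn to treat their tinnitus as silence. But rats then discover that licking in quiet is safe, and even shams cross the baseline cutoff. Sparse punishment can hold controls steady while leaving tinnitus-like licking detectable.

The file should deliver the weakest one-second shock that breaks that rat's spout contact, usually 0.25–0.75 mA. Spare the first two seconds of quiet, punish no more than half of silent licks, and stop at two shocks per preceding band and ten per session. Never give water in quiet.

Score licks per silent trial by preceding band, dropping lick-free runs that start on a sound trial. Your cutoff is the top of the four baselines. Nearly all exposed rats exceed it early, so reserve "chronic" for those consistently above it in at least one band across weeks five to seven. Verify that shams remain within it and sound licking holds steady. The label is behavioral, since this assay hasn't been independently verified against tinnitus itself.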